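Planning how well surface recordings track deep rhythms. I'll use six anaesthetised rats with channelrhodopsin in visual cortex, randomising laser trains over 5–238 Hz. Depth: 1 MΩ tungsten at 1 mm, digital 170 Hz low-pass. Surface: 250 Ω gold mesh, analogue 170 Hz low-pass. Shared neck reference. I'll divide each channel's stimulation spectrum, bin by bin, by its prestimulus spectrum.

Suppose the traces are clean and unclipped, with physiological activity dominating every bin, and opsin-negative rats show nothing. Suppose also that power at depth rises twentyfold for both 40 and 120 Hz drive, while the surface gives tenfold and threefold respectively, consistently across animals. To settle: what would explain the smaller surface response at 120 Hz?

My first thought is the hardware, since these electrodes and filters could attenuate 120 Hz differently. But each channel is divided by its own baseline at the same frequency, so any fixed linear gain cancels. That would fail with clipping or a baseline dominated by instrument noise, and both are excluded. The opsin-negative rats also dispose of light artefacts.

Next I wonder about the shared reference. The surface enhancement is half the deep one at 40 Hz and 0.15 of it at 120 Hz, about a threefold discrepancy. To produce that by subtraction, the neck would need to pick up a sizeable fraction of the driven surface signal, which seems unlikely so far from a focal source.

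That leaves the sources themselves. Tissue is nearly resistive at these frequencies, so it does little low-pass filtering. However, the tungsten samples locally, while the mesh sums a wider population. A timing difference of 2 ms is only 29 degrees at 40 Hz but 86 degrees at 120 Hz, giving much more cancellation.

I would read the difference as physiological. Most likely, the 120 Hz activity is synchronised over a smaller region, or less tightly across cells and layers, so it sums less effectively above the surface background. Phase and coherence across separate recording sites would test that explanation.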